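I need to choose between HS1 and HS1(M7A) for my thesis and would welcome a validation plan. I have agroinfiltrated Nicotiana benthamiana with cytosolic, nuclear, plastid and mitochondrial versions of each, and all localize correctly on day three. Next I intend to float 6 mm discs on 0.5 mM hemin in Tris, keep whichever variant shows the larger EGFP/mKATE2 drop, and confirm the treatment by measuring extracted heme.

The most useful change is to replace hemin as your deciding test. Without surfactant, it can give no detectable response in these discs, including in the cytosol, and you could discard good constructs. Uptake is probably poor, although that is unproven and surfactants are an untested fix. Use the leaf's biosynthetic pathway as follows.

1. Sample equally old leaves from several plants, spreading each leaf's discs across treatments. Younger leaves carry more labile heme, particularly in plastids.
2. To increase heme, float discs on its precursor, 5-aminolevulinic acid (ALA), at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4. Keep them dark for about 24 hours.
3. To deplete heme, treat other discs for 24 hours with 0, 125, 250 and 500 µM gabaculine, an inhibitor of ALA synthesis. Extend the range if the effect is weak.
4. Keep one hemin set with its own vehicle control. Reports from other labs are mixed, so see whether it fails in your hands. A response confined to ALA suggests a delivery problem.
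5. Sum each channel within each region, divide EGFP by mKATE2, and normalize to the mock for that variant and compartment. Heme quenches EGFP, so expect values below 1 with ALA and above 1 with gabaculine.
6. Judge performance in the cytosol, plastids and mitochondria. Nuclei change too little under either treatment to guide your choice.
7. Confirm that dim and bright untreated cells give similar ratios, then select the variant with the clearest dose response in both directions. HS1 is often clearer, so do not favor M7A merely for its lower affinity.

Drop the extraction as a requirement. It counts hemin clinging to the discs and heme from Agrobacterium, and total heme can hold steady while the labile pool moves. In your thesis, present the ratios as relative changes, since they do not give concentrations.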